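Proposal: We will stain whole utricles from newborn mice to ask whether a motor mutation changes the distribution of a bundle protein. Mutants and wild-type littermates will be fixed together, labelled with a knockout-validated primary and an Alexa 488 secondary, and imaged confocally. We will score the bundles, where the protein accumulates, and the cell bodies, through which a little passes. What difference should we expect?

Review: Antibody specificity is the customary objection, but the knockout validation answers it. My concern is that one stain must report both a crowded destination and a thinly occupied route. A sparse population can lie below detection in every sample, while even poor delivery eventually labels the endpoint. Different samples then look alike.

Here I suspect you will see bright bundles over dark cell bodies in both genotypes, and might wrongly conclude that the motor is irrelevant. In zebrafish hair cells, a conjugated secondary shows Cdh23 in bundles but misses the cell-body pool even in wild type, concealing its severe depletion in myo7aa mutants. Seeing that pool takes amplification.

That evidence covers one protein in one tissue, so first compare both methods on wild-type utricles. Start with biotinylated secondary at 1:250 overnight at 4°C, avidin-biotin-peroxidase complex for 25 minutes, and fluorescent tyramide at 1:50 for 20 minutes, washing between them. Include knockout and no-primary controls. If a specific cell-body signal emerges, develop all genotypes identically, short of a plateau, and keep Alexa 488 for a parallel set in which you score bundles.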